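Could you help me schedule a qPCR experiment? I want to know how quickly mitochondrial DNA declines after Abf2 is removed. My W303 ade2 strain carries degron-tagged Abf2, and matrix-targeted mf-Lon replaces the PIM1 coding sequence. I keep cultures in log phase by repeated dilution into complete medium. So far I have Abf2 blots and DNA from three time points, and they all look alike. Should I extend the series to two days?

Establish Abf2 loss before extending anything. In ade2 yeast, mf-Lon gives detectable degradation only when adenine becomes scarce and growth slows. Each dilution resupplies adenine, so your series probably never started depletion.

1. Grow cells in synthetic complete medium with 2% glucose and 50 mg/L adenine to OD600 1.2–1.5, and collect the baseline.
2. Wash them and resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Keep a parallel culture in high adenine.
3. Collect protein and DNA hourly. Expect protein loss after 2–3 hours, and make the main harvest at about 4 hours.
4. Treat protease-free, degron-free and tagged GFP reporter strains identically. Confirm that the reporter fades, then blot for Abf2.

Plot the ratio of mitochondrial to nuclear DNA against time since Abf2 began falling, adding later samples if needed. Compare it with the shifted strain carrying only the protease, since the protease itself can change mitochondrial DNA levels. Expression from PIM1 is gentler but less efficient than from ADH1, and these timings rest mainly on reporters, so let your blots set the schedule.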